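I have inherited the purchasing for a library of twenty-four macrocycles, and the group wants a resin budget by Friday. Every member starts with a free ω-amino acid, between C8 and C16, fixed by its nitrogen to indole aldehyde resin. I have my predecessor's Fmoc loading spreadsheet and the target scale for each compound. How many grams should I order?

These linkers are unprotected and poorly soluble, which points me to 3:2 acetic acid/methanol with 3 Å sieves. Routine orthoformate dehydration could roughly triple my order, although that factor is tentative.

I'll pilot 150 mg of resin with 20 equivalents of linker, predissolved in the acid, 12.5 mL of total solvent and 5 g of sieves (37 °C, 18 hours). With the sieves removed, I'll add 30 equivalents of NaBH3CN (room temperature, 18 hours), venting hydrogen and HCN in the hood and collecting cyanide waste. Target millimoles divided by my newly measured loading gives the grams.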